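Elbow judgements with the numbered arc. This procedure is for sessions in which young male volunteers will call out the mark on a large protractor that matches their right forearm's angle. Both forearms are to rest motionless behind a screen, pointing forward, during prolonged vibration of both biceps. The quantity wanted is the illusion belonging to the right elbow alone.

1. Turn the left forearm outward, perpendicular to the right, at unchanged elevation. This removes most of its influence. With hidden, still, parallel forearms, the second vibrator cuts the illusion by about 2–3°, or a fifth, even without arm matching.

2. That figure comes from pointer judgements. To learn whether it applies to spoken readings, compare left vibration on and off within volunteers, with forearms parallel and the right always vibrated. Use randomised, rested trials and enough people to detect 2°.

3. Because posture affects the result, use the outward position for all routine readings.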